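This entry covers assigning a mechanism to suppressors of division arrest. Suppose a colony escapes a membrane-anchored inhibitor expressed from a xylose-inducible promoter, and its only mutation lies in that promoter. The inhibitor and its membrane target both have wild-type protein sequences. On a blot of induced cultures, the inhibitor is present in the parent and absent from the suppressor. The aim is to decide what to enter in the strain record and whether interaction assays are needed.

1. Check what the mutation changes. Extra binding tests matter when a target's transmembrane helix is altered and an unchanged, weak two-hybrid colour is taken as retained binding. For FtsW and YneA, that reading overlooks failed recruitment. Here the change is in a promoter, so neither protein has an altered binding surface to retest.

2. File the blot with its loading control and induction conditions. The parental band shows that the antibody and inducer work, and the missing band explains why the suppressor divides.

3. Omit two-hybrid assays and inhibitor truncations. They would express the same wild-type proteins from other promoters and say nothing about this mutation. Septal imaging is also unnecessary, since there is no inhibitor to recruit.

4. If the strain is to be published, supply the inhibitor from an intact promoter as routine complementation. Renewed division arrest confirms that the target remains sensitive.

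5. Record the isolate as resistant through loss of inhibitor expression, and leave it out of the collection used to map binding sites.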